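Chemical reduction is meant to prepare one site on a nanobody, a small binding protein, for attachment to a lipid particle. Prolonged treatment probably opens an internal bond as well. Coupling looks excellent, but less protein carries the single anchor intended.

Mineral baths are meant to rebuild enamel under a guiding peptide. A very concentrated one lays down disordered deposits, probably by spontaneous precipitation, where a milder medium builds aligned crystals. Both treatments, when intensified, favour a rival outcome.

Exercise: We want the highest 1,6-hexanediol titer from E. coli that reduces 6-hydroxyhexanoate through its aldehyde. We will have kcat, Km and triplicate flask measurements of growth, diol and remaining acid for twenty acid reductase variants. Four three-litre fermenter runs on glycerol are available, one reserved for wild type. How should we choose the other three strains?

Solution: The intensity being chosen here is enzyme activity, and the probable rival outcome is aldehyde damaging cells or cycling back to acid. Selecting for speed or low residual acid could therefore exclude the best strain. Flasks may not reveal the overshoot, so the gentler setting needs testing in the fermenter itself, where a much less efficient, seemingly average variant sometimes wins.

Keep every variant that grows normally and roughly matches wild-type titer, judged against replicate scatter, whatever acid remains. Estimate v = kcat × S/(Km + S) across plausible substrate concentrations, and compare kcat/Km. Then ferment the best flask producer, the slowest survivor and one filling the largest remaining activity gap.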